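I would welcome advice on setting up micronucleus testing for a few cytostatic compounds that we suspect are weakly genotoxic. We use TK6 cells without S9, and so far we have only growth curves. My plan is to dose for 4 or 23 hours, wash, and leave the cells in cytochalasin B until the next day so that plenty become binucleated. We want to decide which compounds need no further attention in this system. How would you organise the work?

Your plan needs a third exposure lasting 48 hours for any compound that is not already clearly positive. Plentiful binucleated cells show that division occurred after washing, but cannot show that treatment lasted long enough. Oestradiol is the warning here, because a day's exposure can leave its micronucleus response hidden despite recovery and substantial cytotoxicity.

Start all three arms together, with controls for each harvest. Wash the new arm at hour 48, add cytochalasin B to 4.5 µg/mL, and collect at hour 71. Watch its controls for overgrowth, diluting to remain under one million cells/mL.

Choose concentrations afresh for each duration. In companion cultures without cytochalasin B, calculate doublings as log2(final count/initial count), allowing for dilutions, and stop where treated cells manage about half the control value.

Set a compound aside only when every arm is valid and negative, and check its cell cycle profile at washout, since strong arrest leaves doubt. The benefit is unproven for compounds other than oestradiol, so let the comparison between arms guide your later work.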